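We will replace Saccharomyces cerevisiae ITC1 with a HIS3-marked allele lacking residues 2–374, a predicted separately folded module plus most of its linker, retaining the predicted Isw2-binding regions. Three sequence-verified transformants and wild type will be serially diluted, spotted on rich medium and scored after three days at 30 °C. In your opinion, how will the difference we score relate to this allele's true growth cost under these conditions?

A large deletion raises the question of whether the remaining protein will be degraded, concealing any toxicity. Removing a separately folded module while keeping the Isw2-binding regions gives little reason to expect that. More importantly, the quantity sought is the cost of this allele at its own locus. Any instability is part of that phenotype, so it would affect the explanation without biasing the measurement.

Three verified transformants guard against an odd clone, and the HIS3 marker matters little on rich medium. The difference in colony size and spot growth should therefore reflect the allele's true growth cost under these conditions, at a resolution too coarse for differences of a few percent.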